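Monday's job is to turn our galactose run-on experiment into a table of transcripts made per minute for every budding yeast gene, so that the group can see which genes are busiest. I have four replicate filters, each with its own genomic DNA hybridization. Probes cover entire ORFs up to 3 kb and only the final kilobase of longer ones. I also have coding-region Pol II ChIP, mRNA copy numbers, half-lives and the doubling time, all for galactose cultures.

People will compare one gene with another in this table, so any bias tied to length will stay in the answer. Genomic DNA takes care of probe differences, yet the normalized run-on still drops with length, while ChIP drops only slightly. Label is skewed toward 3′ ends, perhaps because polymerases advance during the reaction. I could align the two probe groups at 3 kb and call the remaining slope biology, but short genes would still rank too high within each group. I need ChIP to tell me how much slope to keep.

1. I will divide each filter's run-on by its genomic DNA signal, normalize, and average replicates, with no further division by length.
2. I will convert log2 run-on and log2 ChIP to z-scores over the genes they share, recording the run-on log2 mean and SD.
3. I will split the genes at 3 kb. In each group, I will fit lowess curves against length L for both assays, using a 20% span and widening it if they wobble.
4. The key quantity is bias(L) = run-on curve(L) − ChIP curve(L). Using curves preserves individual genes' differences, which I want because ChIP also counts idle polymerases. The fold error is 2^(bias × SD), and if it stays near one, I need no correction.
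5. Otherwise, I will compute (run-on z − bias(L)) × SD + mean, raise 2 to that power, and rank.
6. I will check that the length trend matches ChIP with no extra break at 3 kb. Support for this correction comes from one platform, where its own benefit was not isolated, so I will compare Spearman correlations with independent Pol II occupancy and H3K36me3 before and after.
7. For units, I will calculate copies per cell × ln2 × (1/half-life + 1/doubling time), with times in minutes, and scale against the roughly 2,000 genes with the highest such rates. The ranks will not move.

My legend must say that I assume uniform elongation speed and a real ChIP trend, and that double-stranded probes include antisense signal.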